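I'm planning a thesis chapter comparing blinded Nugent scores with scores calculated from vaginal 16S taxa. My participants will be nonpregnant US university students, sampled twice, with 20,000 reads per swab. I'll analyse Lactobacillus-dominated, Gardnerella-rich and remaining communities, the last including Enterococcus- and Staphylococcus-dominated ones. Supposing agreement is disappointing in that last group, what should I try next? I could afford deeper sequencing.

Before spending anything, consider that your leftover group is defined by lacking the things the scale was built to recognise. Rules applied beyond their intended range can miss systematically, and more precise inputs won't repair the rules.

Your calculation will put Enterococcus- and Staphylococcus-dominated samples at 4–6. Expect their slides to come out lower, which you could easily mistake for poor sequencing or careless reading.

These communities most often score 0–3, although the cause hasn't been established. A low Lactobacillus fraction simply doesn't reliably lift the score. So split the remainder using fixed reference centroids, keeping each IV-C subtype separate, and tabulate observed categories for each, with numbers of women alongside samples. Revisit discordant slides, noting rods and cocci separately. Then use each subtype's commonest observed category as your prediction, allowing that individual slides may differ.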